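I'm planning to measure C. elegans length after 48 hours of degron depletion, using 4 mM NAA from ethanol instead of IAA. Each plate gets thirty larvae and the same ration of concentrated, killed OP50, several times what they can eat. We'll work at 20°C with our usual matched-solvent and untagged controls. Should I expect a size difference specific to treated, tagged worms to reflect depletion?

An additive that touches the food can bring hunger along with the intended treatment. In early-weaned mouse pups, for instance, apparent separation stress may really come from an incomplete gel diet. With worms, 4 mM IAA or NAA from ethanol supports poorer lawns than the water-dissolved salt K-NAA, so swapping acids can leave treated animals with less to eat.

That requires the food supply to depend on bacterial growth on the plate. Yours is grown beforehand, killed and served equally in excess, so there is no growth to suppress. Go ahead with your NAA plates, and read a difference confined to treated, tagged worms as evidence of a depletion effect.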